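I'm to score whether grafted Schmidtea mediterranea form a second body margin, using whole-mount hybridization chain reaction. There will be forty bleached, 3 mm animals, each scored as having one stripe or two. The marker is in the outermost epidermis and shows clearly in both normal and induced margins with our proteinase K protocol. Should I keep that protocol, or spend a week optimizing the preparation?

These are thick specimens stained from outside, so sheltered targets may be underreported. Antibiotics can similarly seem inactive against bacteria in implanted tubes, probably because tissue plugs shut them out.

In whole planarians this matters when deep cells must be segmented. Then DEEP-Clear S1, for 30 minutes at 37°C after bleaching, beats proteinase K by improving brightness as well as penetration, and room-temperature probe washes roughly triple the signal.

My worms may well be dim inside. But to mislead me, that dimness would have to hide something I'm scoring, and my stripes are on the surface and already clear. A brighter interior couldn't turn one stripe into two. I'll keep our protocol, inspect both faces of each animal and report the fraction with a second margin.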